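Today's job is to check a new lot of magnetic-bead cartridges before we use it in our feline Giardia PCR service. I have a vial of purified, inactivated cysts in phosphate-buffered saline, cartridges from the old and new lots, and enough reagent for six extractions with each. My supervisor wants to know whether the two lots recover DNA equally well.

The usual approach is to extract directly, and its flaw with cat stool is that inhibitors come through and delay PCR. Washing the stool in chloroform:methanol before lysis can reduce that delay. My cysts, though, are purified and suspended in saline, so there is no fecal material to remove. I'll load equal aliquots directly, include a blank for each lot, and amplify everything on one plate. Then I'll subtract the old lot's mean Ct from the new lot's and judge the difference against replicate scatter and our usual acceptance limit.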